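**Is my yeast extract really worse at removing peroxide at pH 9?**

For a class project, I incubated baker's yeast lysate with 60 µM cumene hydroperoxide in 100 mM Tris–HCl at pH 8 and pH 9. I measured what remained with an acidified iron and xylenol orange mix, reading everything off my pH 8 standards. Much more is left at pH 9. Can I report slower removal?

**Best answer:** You can't yet. This assay, called FOX, responds to the sample's buffer and pH even with acid in great excess. Identical peroxide levels can look over 50% higher in pH 9 Tris, which would mimic slower removal. That estimate has little evidence behind it, so measure your own response. Dilute standards and a blank in each of your two actual buffers, and fit each straight portion separately. Divide every blank-corrected reading by its own buffer's slope. Then compare how much peroxide disappeared relative to a lysate-free tube at each pH.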